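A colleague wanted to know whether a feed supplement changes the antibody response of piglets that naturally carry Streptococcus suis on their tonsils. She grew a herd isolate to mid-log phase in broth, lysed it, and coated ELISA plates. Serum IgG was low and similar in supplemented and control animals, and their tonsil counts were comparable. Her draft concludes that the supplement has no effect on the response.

The conclusion is premature. Colonizing bacteria can grow as biofilms, and broth lysate may contain too little of their antigens to expose a group difference. Support comes from limited work on pneumococci, so she needs to check it in pigs. She should select an isolate that forms strong biofilms by crystal violet staining and prepare identical lysates from its washed adherent layer and its mid-log culture. After coating each at 2 µg/mL, she should retest all sera, including uncolonized controls, and report the feed comparison on both coatings.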